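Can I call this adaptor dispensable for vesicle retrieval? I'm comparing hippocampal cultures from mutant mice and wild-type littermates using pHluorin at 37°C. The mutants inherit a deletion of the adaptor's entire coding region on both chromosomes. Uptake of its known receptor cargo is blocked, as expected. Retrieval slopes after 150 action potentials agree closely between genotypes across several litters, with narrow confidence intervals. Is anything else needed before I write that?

Best answer: Go ahead. A blocked control can mislead when protein is only partly depleted. For example, a quarter of normal clathrin can sustain retrieval despite poor transferrin uptake, while an eighth generally cannot. Labs differ on that, so people doing knockdowns should check function against residual protein.

Your neurons never had the coding sequence, so no leftover adaptor could be sustaining retrieval, and a depletion series would add nothing. Report the slope difference with its confidence interval, and state that the adaptor is not required for retrieval under these conditions.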